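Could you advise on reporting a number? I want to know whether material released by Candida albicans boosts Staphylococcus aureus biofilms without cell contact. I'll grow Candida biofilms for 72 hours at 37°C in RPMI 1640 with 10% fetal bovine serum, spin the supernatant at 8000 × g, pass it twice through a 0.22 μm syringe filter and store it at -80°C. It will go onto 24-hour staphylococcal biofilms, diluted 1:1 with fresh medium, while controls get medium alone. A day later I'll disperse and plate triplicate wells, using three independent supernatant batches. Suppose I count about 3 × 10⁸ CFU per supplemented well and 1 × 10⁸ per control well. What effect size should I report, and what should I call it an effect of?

The ratio is 3 × 10⁸ over 1 × 10⁸, so threefold, or about 0.48 log₁₀. Could Candida cells have come along and made contact or added colonies? Yeast cells are several micrometres across, so after a spin and two 0.22 μm filtrations, that isn't realistic.

What about the serum feeding the staphylococci? Taking your fresh and control medium to be the same RPMI with 10% serum, both groups get it. The supplemented wells actually receive half-spent medium, with less glucose, which would tend to lower their counts, so simple depletion is an unlikely explanation for a rise. The supernatant contains metabolites and shed matrix as well as secreted proteins, so I'd name the whole preparation.

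For the uncertainty, average the triplicates within each batch and calculate a confidence interval from the three log ratios, giving n = 3. I'd report an approximately threefold (0.5 log₁₀) increase in viable S. aureus recovered from established biofilms, caused by 50% cell-free C. albicans biofilm supernatant and requiring no cell contact.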